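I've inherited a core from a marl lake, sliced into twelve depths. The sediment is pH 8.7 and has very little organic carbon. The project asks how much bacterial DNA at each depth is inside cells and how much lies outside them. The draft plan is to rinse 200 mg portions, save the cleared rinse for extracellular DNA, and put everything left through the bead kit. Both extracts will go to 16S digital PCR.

"Everything left" worries me. Beating marl along with the cells could lose most of the intracellular DNA, outweighing whatever attached cells add. Adsorption or shielding might explain this, though neither is proven. Returning solids tends to suit compost, soil and sludge, but here my default should be cells alone.

Each portion gets 50 mg acid-washed polyvinylpolypyrrolidone and 800 µL sodium phosphate (0.12 M, pH 8), with two gentle 5-minute mixes and chilling between. I'll settle the grains (500×g, 10 minutes, 4 °C), rewash twice with 400 µL, and centrifuge the combined liquid (10,000×g, 30 minutes, 4 °C). Its supernatant supplies extracellular DNA without lysis. Only its pellet gets beaten.

The sediment evidence is thin and reports conflict, so a replicated pilot comes first. I'll add about 10^7 copies each of identifiable gram-positive cells, gram-negative cells and free DNA, wait 15 minutes, and compare pellet, marl and their mixture in identical buffers. Should the mixture trail the pellet, I'll keep them apart. Assaying every spike in both fractions will reveal crossover, while native 16S yields and profiles will show what washing misses.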